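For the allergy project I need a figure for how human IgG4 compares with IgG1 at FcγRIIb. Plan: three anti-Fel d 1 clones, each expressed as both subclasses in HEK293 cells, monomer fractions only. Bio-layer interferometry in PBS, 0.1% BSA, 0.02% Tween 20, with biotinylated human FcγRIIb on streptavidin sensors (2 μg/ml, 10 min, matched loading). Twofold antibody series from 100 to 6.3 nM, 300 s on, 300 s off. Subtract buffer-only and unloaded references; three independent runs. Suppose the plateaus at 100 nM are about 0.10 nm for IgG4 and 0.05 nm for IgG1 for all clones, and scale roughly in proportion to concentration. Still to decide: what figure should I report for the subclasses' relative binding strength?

I'll start with the HEK293 cells, which also determine Fc glycosylation. Could that create a twofold difference? It would need to favour one subclass consistently across three clones. Both share a human host, and FcγRIIb is much less sensitive to fucosylation than FcγRIIIa, so I expect a small effect.

The BSA and Tween are common to both, and trace bovine IgG should occupy very little of this weak receptor. Biotinylation and streptavidin could reduce active receptor, but matched loading makes that cancel, while unloaded references cover sticking to the sensor. Aggregates could bind avidly, but monomer fractions and consistent plateaus across clones make them an unlikely explanation.

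That leaves the concentration range. FcγRIIb binds IgG with micromolar affinity, and the proportional responses show I'm well below saturation. There, response is approximately maximum response times concentration divided by KD. I can't separate maximum response from KD, but equal antibody masses and matched loading mean the maxima should cancel in a ratio.

I would report that IgG4 binds FcγRIIb about twice as strongly as IgG1 for these recombinant antibodies, using the ratio of response-versus-concentration slopes with its interval across clones and runs. I wouldn't quote absolute KD values from this series.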